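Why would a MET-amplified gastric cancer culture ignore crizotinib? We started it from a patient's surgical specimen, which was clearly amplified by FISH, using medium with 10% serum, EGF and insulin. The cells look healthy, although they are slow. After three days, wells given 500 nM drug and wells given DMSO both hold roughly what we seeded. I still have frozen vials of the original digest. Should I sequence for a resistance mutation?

Hold off, because your DMSO wells did not grow, so you have not shown resistance. The cells may be short of HGF, the ligand that stroma can provide to MET. Well-known amplified gastric lines manage without it, but amplification does not ensure that, and your supplements may be no substitute.

Thaw a vial directly into medium containing 250 ng/mL recombinant human HGF, keeping a small portion without. Restarting matters because non-amplified cells may have taken over your present culture. Copy-number qPCR against the specimen will tell you.

Then repeat your three-day drug and DMSO comparison in the presence and absence of HGF. Express growth as log2(final count/starting count), pairing wells that share a medium. If HGF produces growth and crizotinib removes it, the cells are ligand-dependent and sensitive. Phospho-MET should rise and fall accordingly.

This advice rests on a little mouse evidence, and experience elsewhere is mixed, so treat it as something to test. The dose is not optimized either. If your restarted amplified cells grow equally well without HGF, omit it, since it can weaken inhibitor responses.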